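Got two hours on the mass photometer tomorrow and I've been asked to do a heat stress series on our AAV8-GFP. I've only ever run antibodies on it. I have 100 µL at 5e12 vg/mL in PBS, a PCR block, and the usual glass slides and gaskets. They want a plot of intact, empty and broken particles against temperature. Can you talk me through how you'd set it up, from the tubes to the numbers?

I'd heat separate aliquots beforehand. The catch is "broken": on bare glass, intact AAV8 gives counts below 2 MDa, probably from brief surface contacts. Heating above about 60 °C makes capsids stick, so damaged samples can look cleaner, and neither blanks nor unheated controls correct this.

1. Heat 5 µL aliquots for 15 minutes at 45, 55, 60, 65, 70 and 75 °C with the lid heated, then chill. Prepare duplicates and unheated controls. Nuclease-treat half of each 65 °C aliquot to identify released DNA.
2. Warm up the instrument, select AAV settings and calibrate with thyroglobulin or empty capsids. Record a PBS blank.
3. Dilute the control about 50-fold overall, adjusting for 1,000 to 3,000 counts per minute. Use that dilution throughout, prepared just before each 60-second recording.
4. Count empty capsids near 3.7 MDa, full ones around 4.5 to 5.2 MDa depending on genome length, and smaller material. Keep negative masses (unbinding). Suspect background if low-mass counts on both sides of zero track the fraction of capsid events that are unbinding.
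5. Plot percentages and total capsid counts, because aggregated capsids disappear from the measurement. Losing full capsids also raises the empty percentage.

Plot "unassigned low-mass counts" separately, calling them fragments only if analytical ultracentrifugation confirms it.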